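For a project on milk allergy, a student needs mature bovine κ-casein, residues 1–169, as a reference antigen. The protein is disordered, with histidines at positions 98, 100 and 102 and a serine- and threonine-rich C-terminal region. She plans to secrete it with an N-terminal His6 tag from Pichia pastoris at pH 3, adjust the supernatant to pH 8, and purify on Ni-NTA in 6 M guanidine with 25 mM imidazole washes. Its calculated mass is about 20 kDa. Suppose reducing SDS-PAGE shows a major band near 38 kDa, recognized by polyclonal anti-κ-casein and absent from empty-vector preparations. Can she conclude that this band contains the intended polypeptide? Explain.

Your antibody result and empty-vector control together make a host protein unlikely, so the band very probably contains κ-casein sequence. Its size is also compatible with the intended product, because caseins migrate slowly and Pichia can heavily O-mannosylate a region rich in serine and threonine. But that same flexibility means 38 kDa tells you little about chain length. A heavily glycosylated, acidic C-terminal fragment could also run far above its peptide mass, and a polyclonal antibody could still recognize it.

Cleavage is a real possibility, since a disordered protein is exposed to yeast aspartic proteases that are active at pH 3. The question is therefore whether purification proves that the N-terminal tag is still attached. Guanidine should prevent fragments from riding along on intact casein through noncovalent association. A cut at the chymosin-sensitive 105–106 bond would release a C-terminal piece without histidines, which should wash away, while the tagged piece would be much too small to explain your band.

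A cut somewhat before residue 98 is different. It leaves the whole glycosylated tail attached to histidines 98, 100 and 102. That closely spaced cluster can bind nickel without any folded structure, so guanidine would not prevent capture. Washing with 25 mM imidazole removes many weak binders, but I would not rely on it to remove this one. Whether the cluster really survives those washes is uncertain, but if it does, an untagged fragment could account for every observation you describe.

She cannot yet conclude that the band contains residues 1–169. It may well do so, but there is a credible risk of adopting a truncated reference antigen that lacks N-terminal epitopes. She should obtain N-terminal sequence from the band itself and confirm C-terminal coverage by peptide mapping that allows for mannosylation before using it.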